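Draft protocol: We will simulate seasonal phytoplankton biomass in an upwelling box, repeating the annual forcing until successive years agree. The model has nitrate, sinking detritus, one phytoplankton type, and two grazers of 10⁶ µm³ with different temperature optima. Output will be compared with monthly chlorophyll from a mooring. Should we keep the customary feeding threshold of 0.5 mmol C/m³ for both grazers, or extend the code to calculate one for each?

Comments: Starting values are the obvious worry, but running to a repeating year removes the initial transient.

One low-food limit applied to several consumers can tilt competition among their prey. In size-structured models it can leave tiny cells dominant and diatoms rare, probably by sheltering the best nutrient competitors too well. That requires competing prey, however, and this model has just one type. The grazers also have equal volumes, so scaling by size would give them identical thresholds anyway. The common value will serve.

1. Keep 0.5 mmol C/m³ for both grazers.
2. Run until the seasonal cycle repeats.
3. Compare the final year's monthly chlorophyll with the mooring record.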